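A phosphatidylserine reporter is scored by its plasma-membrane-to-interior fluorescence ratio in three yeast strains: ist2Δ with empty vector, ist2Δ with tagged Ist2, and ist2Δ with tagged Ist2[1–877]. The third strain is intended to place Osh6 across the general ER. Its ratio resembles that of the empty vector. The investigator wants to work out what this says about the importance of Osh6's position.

The reporter reflects transport, so write, as a rough model, T = B + N × f × k. Here B is background transport, N is the amount of properly behaved Ist2, f is its Osh6 occupancy, and k is activity per bound Osh6 at that location.

A fall in T measures k only if N and f hold steady. Yet removing residues 878–946 frees one end of a long disordered linker, and the protein tends to mislocalize and apparently aggregate. N may collapse, giving T ≈ B whatever k is.

Adding a prenylation anchor recovers N but restores the original location. Changing location therefore requires another carrier. Graft residues 704–761 onto a well-behaved ER resident, with about 23–40 spacer residues on the ER side. This is untested, so try several designs.

Check N by imaging beside full-length Ist2 and an ER marker, requiring a nuclear ring without stray puncta. Check f against a binding-site mutant. Only then interpret T. Because findings vary among labs, image the truncation in your own strain too.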